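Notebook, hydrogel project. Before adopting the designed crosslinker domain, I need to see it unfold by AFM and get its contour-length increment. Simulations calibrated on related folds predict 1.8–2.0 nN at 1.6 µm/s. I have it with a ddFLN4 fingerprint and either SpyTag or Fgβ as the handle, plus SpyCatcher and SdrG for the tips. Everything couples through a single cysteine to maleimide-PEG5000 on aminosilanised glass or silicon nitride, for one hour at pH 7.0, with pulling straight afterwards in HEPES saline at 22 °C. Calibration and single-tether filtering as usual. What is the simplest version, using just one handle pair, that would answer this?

Whatever holds the molecule has to survive roughly 2 nN often enough for the domain to unfold first. SpyTag with SpyCatcher looks attractive because it forms an isopeptide bond, but that bond never lets go. Each successful pull would end by breaking something else in the tether, leaving a spent catcher or debris on the tip. I would steadily use up the few molecules at the apex while trying to collect a distribution.

SdrG with Fgβ is noncovalent, yet in its native pulling geometry it typically holds to a little over 2 nN at this sort of speed. It also releases and binds again, so one tip can sample many fresh molecules. The rupture distribution may overlap my predicted unfolding range, which would cost events and bias the observed forces downwards. I need a contour-length increment, though, and that is set by the length of chain released, so losing the strongest molecules hardly affects it.

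The load also passes through the cysteine adducts, PEG and silane anchors. Fresh thiosuccinimide can reverse chemically, and covalent attachments are not unbreakable at these forces. Still, there is no competing thiol in the buffer, pulling follows immediately, and each tether spends only a very brief time near peak load. This chemistry is routinely adequate for measuring SdrG rupture itself, so I expect some lost tethers, with no reason to change the coupling or add a hydrolysis step.

Would I recognise the event? The ddFLN4 will open at far lower force, giving its characteristic two steps well before my domain yields. PEG changes conformation under tension, but that is largely complete by the nanonewton range, where I can fit both branches with a model allowing for backbone stretching.

I'll use Fgβ on the surface-bound construct and SdrG on the tip, anchored through its C-terminal end to give the strong geometry, and pull at 1.6 µm/s. If the prediction is approximately right, I think this will very likely deliver the increment.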